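How can a protein be present and still be scored as missing? Claudin-23, a cell junction protein, can run at several times its predicted size on blots of colon cells, probably because it stays in assemblies. Trim the membrane to the predicted size and you throw the evidence away. Looking only where typical examples fall guarantees that you miss the others.

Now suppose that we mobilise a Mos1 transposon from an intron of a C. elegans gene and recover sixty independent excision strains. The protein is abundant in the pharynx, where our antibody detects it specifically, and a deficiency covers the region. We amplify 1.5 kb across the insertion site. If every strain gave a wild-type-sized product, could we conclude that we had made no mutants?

Notice that we would be declaring absence after inspecting one narrow window. Real cases outside a window are counted as negatives, however many samples we run. Our amplicon is the trimmed membrane, and a lesion beyond the primers is the discarded band. A change too small to resolve would escape too. We could conclude only that we saw no sizeable local change, and might otherwise discard a useful allele.

In flies, a Minos line can lose detectable protein even with the element gone and every exon intact, possibly through a tiny intronic deletion. The evidence is one allele, so in worms this is a suspicion to test.

Here the equivalent of probing the whole lane is to examine the protein itself. Stain all sixty strains beside positive and null controls before discarding any or adopting one as wild type. Test those with reduced signal for complementation over the deficiency. Where that fails, sequence the full locus, with its introns, against the parent strain.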